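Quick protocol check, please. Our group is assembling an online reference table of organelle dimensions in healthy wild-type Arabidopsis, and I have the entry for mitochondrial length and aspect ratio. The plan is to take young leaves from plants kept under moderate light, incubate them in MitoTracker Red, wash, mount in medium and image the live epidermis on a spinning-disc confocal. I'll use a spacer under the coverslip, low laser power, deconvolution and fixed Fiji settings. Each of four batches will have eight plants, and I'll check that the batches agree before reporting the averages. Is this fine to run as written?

What is this number meant to represent? It should describe mitochondria in an undisturbed leaf. So I need to know whether anything changes their shape before the image is taken.

Is the imaging a problem? The spacer prevents crushing, and low power on a spinning disc limits light damage and motion blur. Mitochondrial width is near the resolution limit, so aspect ratio will depend somewhat on processing. Fixed settings make that a manageable limitation. Thirty-two plants is ample.

What about the staining? The routine of incubating, washing and mounting suits cultured animal cells. They already live in liquid and take up dye quickly. Is that true of a leaf? No. It has a waxy cuticle and exchanges gas through air spaces. Here it is cut off, soaked, usually in the dark, and then kept wet under glass. Oxygen moves slowly through water while the tissue keeps respiring. The spacer does nothing to restore that supply. Plant mitochondria fuse and divide within minutes, and low oxygen can make them elongate. Wounding and the dye may shift their shape too, possibly the other way.

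Would agreement between batches expose this? It would not. Every batch gets the same treatment, so all four could agree on the same altered value. That might be tolerable when comparing genotypes. It matters much more for an absolute reference entry. I think the risk is substantial, with elongation the likelier direction, though I can't predict its size.

I would change the preparation before running this. Take the reference values from a line with a mitochondrially targeted fluorescent protein, imaged within a few minutes of cutting and mounted in oxygen-rich perfluorodecalin. Then put some leaves from that line through your full staining routine. If their dimensions match the fresh ones, you can reasonably use MitoTracker on unmodified wild-type plants for the table.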